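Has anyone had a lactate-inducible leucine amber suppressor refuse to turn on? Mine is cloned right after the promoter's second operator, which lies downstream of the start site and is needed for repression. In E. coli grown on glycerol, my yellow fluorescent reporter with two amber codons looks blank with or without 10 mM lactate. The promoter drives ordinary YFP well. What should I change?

An operator downstream of the start site becomes part of the RNA, and on a tRNA's 5′ end it can abolish suppression. RNase P cannot be trusted to clear it.

Insert a hammerhead ribozyme between operator and tRNA, with its 5′ arm complementary to the tRNA's first few bases. It must cleave directly before the first tRNA nucleotide, so allow no spacer. The evidence is narrow, so check active and inactive ribozymes against your present construct, both with and without lactate. Whether a native leader could substitute has not been tested.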